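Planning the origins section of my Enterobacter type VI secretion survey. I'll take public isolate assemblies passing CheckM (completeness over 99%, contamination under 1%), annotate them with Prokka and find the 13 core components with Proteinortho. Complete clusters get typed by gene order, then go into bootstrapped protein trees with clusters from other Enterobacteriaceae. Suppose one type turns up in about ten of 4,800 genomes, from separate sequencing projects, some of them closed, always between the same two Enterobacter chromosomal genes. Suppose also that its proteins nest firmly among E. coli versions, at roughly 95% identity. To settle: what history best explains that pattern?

Your filters deserve a look first, because CheckM counts single-copy markers and could pass an assembly carrying a stray E. coli accessory contig. To explain your pattern, though, contamination would have to recur across separate projects and be misassembled between the same two genes, even in closed genomes. That is very unlikely. Those Enterobacter flanks also argue against mislabelled E. coli isolates.

Prokka and Proteinortho can miss broken genes or merge paralogues, and requiring complete clusters drops fragmented ones. You may therefore undercount carriers, but you would need to miss a great many to make this type look ancestral. Inheritance from the common ancestor of the two genera would also require widespread loss, and should give a more divergent sister group to the E. coli versions instead of nesting among them at 95% identity.

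The best explanation is relatively recent horizontal acquisition from E. coli or a close relative, possibly through an unsampled intermediate, followed by chromosomal integration. The shared site fits one acquisition followed by descent, although insertion hotspots can be reused. Map the carriers onto a core-genome tree and compare their junctions. One host clade with matching junctions supports a single event, whereas scattered carriers suggest onward recombination or repeated insertion.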